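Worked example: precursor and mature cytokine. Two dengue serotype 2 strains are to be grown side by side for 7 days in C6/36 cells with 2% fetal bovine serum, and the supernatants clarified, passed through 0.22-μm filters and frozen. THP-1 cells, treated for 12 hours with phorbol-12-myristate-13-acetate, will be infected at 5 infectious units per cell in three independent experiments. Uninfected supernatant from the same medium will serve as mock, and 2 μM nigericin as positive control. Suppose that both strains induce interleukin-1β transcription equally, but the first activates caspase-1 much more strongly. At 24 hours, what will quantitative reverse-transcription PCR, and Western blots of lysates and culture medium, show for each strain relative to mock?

Let's separate the two steps. Transcription supplies interleukin-1β messenger RNA and the roughly 31 kDa precursor. Caspase-1 then cuts that precursor to the 17 kDa mature cytokine and promotes its release. Our strains match at the first step and differ at the second.

Could endotoxin in the stocks be supplying the first signal? It would pass a 0.22 µm filter, and these cells are sensitive to it. But the likely sources are serum and medium, which the mock shares, and the strains were grown side by side. To mislead us, substantial contamination would have to be confined to the virus stocks, and to explain the strain difference it would have to change cleavage greatly while leaving transcription equal. That is unlikely, since extracellular endotoxin mainly drives transcription in these cells.

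We should also allow for the phorbol ester, which itself induces some precursor. Mock lysates may therefore have a visible band, reducing the apparent fold induction. This would hide the viral effect only if expression were already near its ceiling, whereas we are given that both strains induce it.

So at 24 hours we expect quantitative PCR to show a similar rise over mock for both strains. Both lysates should contain more precursor than mock, in broadly similar amounts, although the first strain may leave somewhat less because more has been processed and exported. The clear difference will be in the medium, with a strong 17 kDa band for the first strain, a weaker or barely detectable one for the second, and little or none for mock. Cleaved caspase-1, if we probe for it, should follow the same order, while mature cytokine in lysates may be faint. Nigericin should release mature cytokine without needing to raise its transcript. We would conclude that the strains differ in processing and release despite equal transcriptional induction.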